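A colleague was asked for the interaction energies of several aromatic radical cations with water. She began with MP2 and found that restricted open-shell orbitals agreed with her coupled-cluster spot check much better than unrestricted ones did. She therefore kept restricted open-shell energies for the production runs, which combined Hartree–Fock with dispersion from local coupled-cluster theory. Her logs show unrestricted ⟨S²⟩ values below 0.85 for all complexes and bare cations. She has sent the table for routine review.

The reference was chosen with MP2, but the production method is HFLD, and the preference does not transfer. Unrestricted Hartree–Fock (UHF) can perform badly in MP2 yet give the best HFLD energies for the same aromatic cation–water complexes. Only the dispersion step needs a restricted determinant, and its value hardly depends on which one is used.

She should rebuild each entry as ΔE_int = E_UHF(complex) − ΣE_UHF(fragments) + E_disp. The fragments should be calculated in the full complex basis, and dispersion should come from quasi-restricted orbitals derived from UHF. Expect a typical gain of a few tenths of a kcal/mol over restricted open-shell energies. The direction of the shift is not predictable, so a constant offset will not do.

Strong spin contamination would justify comparing restricted totals. Her values lie within 0.1 of the ideal 0.75, below the rough warning level of 0.2, so that reason does not apply. Because the advantage rests on limited evidence, she should compare the revised value directly with her coupled-cluster spot check.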